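A neurophysiologist naturally assumes that cells marked by a gene-deleting driver have lost the gene's function. Yet with Htr3A-Cre, many marked mouse interneurons keep the NMDA receptor currents that should have vanished, for unknown reasons. Another driver removes them almost completely.

Anatomists meet a similar gap when tracing cortical neurons that project to lower brain regions. Small injections miss the earliest-born cells, which then get assigned to the wrong class. Both methods reach fewer cells than their users suppose.

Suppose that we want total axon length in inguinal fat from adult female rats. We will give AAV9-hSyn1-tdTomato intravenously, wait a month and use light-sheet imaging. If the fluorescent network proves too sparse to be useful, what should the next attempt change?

This measurement also credits a tool with complete reach, and omissions can only shrink the total. The promoter corresponds to the driver or tracer, and dark axons to the overlooked neurons. The depot could wrongly seem poorly innervated.

In mouse inguinal fat, systemic AAV9-hSyn1 can miss tyrosine hydroxylase (TH)-positive and CGRP-positive axons, although most nerves contain synapsin. Antibody amplification doesn't rescue them. The cause is unknown and labs disagree, so in rats this is a suspicion to test.

Stain for both markers and measure the labelled fraction of each. If coverage is poor, pilot EF1α, which in mice labels both with less non-neuronal background than CAG, and distinguish the classes by counterstaining.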